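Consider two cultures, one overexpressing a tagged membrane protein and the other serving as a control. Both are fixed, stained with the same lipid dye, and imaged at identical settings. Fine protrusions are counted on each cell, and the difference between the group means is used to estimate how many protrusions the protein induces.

A protrusion is counted only if it survives fixation and is then visibly labeled. If N is the live count, s the surviving fraction, and d the fraction of survivors detected, the observed count is N × s × d.

With 1 denoting overexpression and 0 the control, the measured difference is N₁s₁d₁ − N₀s₀d₀. A shared protocol does not make d₁ equal d₀. DiI-C18 can underfill thin induced tubules, lowering d₁ selectively and shrinking the difference. Unlabeled tips shorten measured lengths too. The evidence is qualitative, so d must be estimated locally.

Taking the tag as the reference gives d = stain count / tag count. Likewise, coverage = stained length / tagged length for matched tubules. Both should equal one within tracing error. To achieve this, trace the tag itself against an identically tagged, non-tubulating membrane control, or validate the better-filling NBD-C6-sphingomyelin with red constructs.

However, s cancels from that ratio, because both channels share the same survivors. Obtain it separately in each group as fixed tag count / live tag count, and compare lengths similarly. If either falls, measure live.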